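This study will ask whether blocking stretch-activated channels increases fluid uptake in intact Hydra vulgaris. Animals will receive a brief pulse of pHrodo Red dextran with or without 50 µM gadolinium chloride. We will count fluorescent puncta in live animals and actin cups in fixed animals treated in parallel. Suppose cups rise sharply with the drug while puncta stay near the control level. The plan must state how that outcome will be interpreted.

Puncta per imaged area in each animal will be the uptake endpoint, and cups will be reported separately. Gadolinium is known to be able to raise cups in this system without a detectable rise in labeled vesicles. Because cup abundance reflects lifetime as well as formation rate, we will not convert it into an uptake rate.

Nor will we infer that closure is blocked. The extra cups may stall or abort, but they may also yield vesicles too new or too weakly acidified for pHrodo to reveal.

Any claim about that distinction will require a further experiment. We will let the drug act first, then pulse treated and control animals with pH-insensitive dextran alongside pHrodo in another color. Cups, vesicles and total internalized signal will be scored after washing and after a short chase. A gain confined to the insensitive dye or the chase will prompt us to try a different tracer or timing.

For the outcome supposed, we will conclude that cups increased without a detectable increase in labeled uptake, and keep follow-up groups equal in size.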